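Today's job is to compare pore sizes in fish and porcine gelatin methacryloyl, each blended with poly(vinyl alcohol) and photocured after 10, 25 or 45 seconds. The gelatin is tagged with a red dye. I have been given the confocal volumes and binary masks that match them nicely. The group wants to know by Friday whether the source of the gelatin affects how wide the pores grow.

Even accurate masks could mislead me. Either gelatin might leave droplets inside its growing pores, and a distance transform would stop at them, roughly halving the diameter where one sits centrally. That would masquerade as an effect of source.

I'll look inside the pores, identify fully detached matrix islands in 3D, and relabel them as pore in copied masks. Then I'll compare diameters before and after for both gelatins. Since the fix is unproven, I'll check it by measuring between walls manually, straight past any droplets.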